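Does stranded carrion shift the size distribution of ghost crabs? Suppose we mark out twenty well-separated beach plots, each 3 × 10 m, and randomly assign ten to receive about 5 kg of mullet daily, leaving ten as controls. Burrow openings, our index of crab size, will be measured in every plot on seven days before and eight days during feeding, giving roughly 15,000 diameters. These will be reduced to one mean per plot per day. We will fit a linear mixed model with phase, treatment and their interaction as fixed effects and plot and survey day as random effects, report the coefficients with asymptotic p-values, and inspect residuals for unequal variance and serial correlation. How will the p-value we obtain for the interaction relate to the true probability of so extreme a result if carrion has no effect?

An asymptotic test compares a coefficient divided by its standard error with a normal distribution, treating the estimated variances as known. This makes p-values too small, by an amount that depends on the degrees of freedom behind the estimate.

Are there few enough here for that to matter? The 15,000 diameters become 300 plot-day means. The interaction compares changes within plots, so after allowing for plots and days it has roughly 265 residual degrees of freedom. The 5% critical value is then about 1.97 instead of 1.96, and a reported p of 0.050 corresponds to about 0.051. This assumes reasonably independent residuals with similar variance, which the planned checks address. Plots drifting separately over time would show up as serial correlation.

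With those checks satisfactory, the reported p-value will be very close to the true probability of so extreme a result when carrion has no effect. It can be used as it stands to judge whether feeding shifted mean burrow diameter relative to the controls.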